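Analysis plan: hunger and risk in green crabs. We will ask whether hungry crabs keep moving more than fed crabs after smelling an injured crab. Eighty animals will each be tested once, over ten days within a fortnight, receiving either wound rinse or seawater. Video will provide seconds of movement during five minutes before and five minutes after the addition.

All trials should share one cue batch, since daily donors would cost ten crabs and entangle donor potency with date. We will pool filtered rinse from three donors and promptly freeze single-day aliquots, plus spares, at −20°C. Each will be thawed once, diluted and used within 3.5 hours.

This approach comes from northern crayfish, whose rinse tolerates roughly a month frozen and substantial dilution. Results are not uniform across labs and may not transfer to crabs. A pilot will therefore compare fresh rinse, frozen rinse and seawater across tenfold dilution steps. We will adopt frozen stock only if it clearly differs from seawater and resembles fresh rinse. We will seek a submaximal dose, because saturation could mask both storage losses and hunger effects.

Food odor will precede both periods, and crabs moving under 30 seconds at baseline will be excluded. We will model (after − before)/before using hunger, cue, their interaction and day. The interaction answers our question. All four groups will run daily, letting us check whether the difference between cue and seawater shrinks with storage.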